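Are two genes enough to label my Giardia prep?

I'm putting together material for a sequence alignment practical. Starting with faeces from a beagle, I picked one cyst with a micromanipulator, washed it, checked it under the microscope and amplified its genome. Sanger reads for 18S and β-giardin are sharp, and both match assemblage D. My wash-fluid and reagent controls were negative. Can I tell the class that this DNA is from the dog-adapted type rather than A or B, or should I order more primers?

Best answer: Yes, label it D. You have enough.

Extra primers matter when you extract DNA from bulk faeces and want to say that the animal has no zoonotic Giardia. That extract pools many cysts, possibly of several assemblages, and each PCR may favour one of them. Since 18S and β-giardin both tend to miss B in mixtures, they can agree beautifully while B goes unseen. You would then leave the animal undetermined until something capable of exposing B, such as a suitable glutamate dehydrogenase assay, had succeeded.

But you picked and washed one cyst. Your tube holds no second population of cysts to lose out during amplification, and your controls give no sign of carried-over DNA. Two agreeing loci are sound evidence for the assemblage you actually sequenced.

Just do the ordinary things: trim the reads, align them with references, confirm the distinguishing positions and write "assemblage D, single cyst, typed at 18S and β-giardin". That label describes your preparation, and makes no claim about what else the beagle might carry.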